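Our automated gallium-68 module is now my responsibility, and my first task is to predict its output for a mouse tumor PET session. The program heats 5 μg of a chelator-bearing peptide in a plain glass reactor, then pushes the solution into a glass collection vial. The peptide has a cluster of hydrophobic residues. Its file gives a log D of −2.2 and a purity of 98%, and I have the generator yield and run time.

Generator yield, purity and decay won't be enough. These few micrograms meet two glass surfaces, and that hydrophobic cluster could strand over 80% regardless of log D. I'll assume under one fifth arrives, although that is untested on this module. I'll assay the drained reactor, emptied collection vial and withdrawn product, then divide decay-corrected product activity by input. If recovery is poor, I'll repeat with silanized glassware and 15 or 30 μg. Modest carrier may even raise tumor uptake, so I'll check biodistribution before chasing maximum molar activity.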